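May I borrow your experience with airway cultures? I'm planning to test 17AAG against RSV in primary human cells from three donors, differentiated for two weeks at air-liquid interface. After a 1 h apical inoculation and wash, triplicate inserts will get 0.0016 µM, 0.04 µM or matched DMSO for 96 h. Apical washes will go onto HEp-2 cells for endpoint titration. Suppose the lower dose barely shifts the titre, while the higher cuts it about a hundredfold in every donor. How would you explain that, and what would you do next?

If this result were to mislead you, the step your DMSO control would most obviously miss is the transfer of drug with the washes onto HEp-2 cells, where it could suppress the readout itself. But even an undiluted wash should contain no more than roughly 40 nM, and probably much less if you dose basolaterally. An endpoint three or four tenfold dilutions out would contain at most 4 to 40 pM. Carryover could affect nearly neat wells if titres were very low, but it is an unlikely source of a hundredfold drop.

The other possibility is that the treated epithelium simply becomes a poorer host. RSV favours ciliated cells, and at two weeks your cultures may still be differentiating, so four days of Hsp90 inhibition could affect their number or health. Explaining a 99% loss of output that way would take substantial damage or loss of ciliated cells. That seems unlikely at 40 nM, since normal, slowly dividing cells generally tolerate such concentrations well, although titres alone won't demonstrate it.

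I would read your result as real, dose-dependent inhibition of RSV production, consistent across three donors. The doses are 25-fold apart, so it is reasonable for 1.6 nM to engage too little Hsp90 while 40 nM engages enough for the effect to compound over several infection cycles. Because treatment follows inoculation, the initial entry step is unlikely to be the target. Impaired folding or stability of a viral client, plausibly the L polymerase, is the leading explanation, though host clients could contribute.

Next, I would fill in doses from about 3 to 100 nM and collect daily washes, measuring barrier resistance, LDH release and ciliated cell abundance alongside them, including in uninfected inserts. Then confirm the target with a structurally unrelated Hsp90 inhibitor, and measure viral RNA and L protein relative to N after a short treatment of established infection.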